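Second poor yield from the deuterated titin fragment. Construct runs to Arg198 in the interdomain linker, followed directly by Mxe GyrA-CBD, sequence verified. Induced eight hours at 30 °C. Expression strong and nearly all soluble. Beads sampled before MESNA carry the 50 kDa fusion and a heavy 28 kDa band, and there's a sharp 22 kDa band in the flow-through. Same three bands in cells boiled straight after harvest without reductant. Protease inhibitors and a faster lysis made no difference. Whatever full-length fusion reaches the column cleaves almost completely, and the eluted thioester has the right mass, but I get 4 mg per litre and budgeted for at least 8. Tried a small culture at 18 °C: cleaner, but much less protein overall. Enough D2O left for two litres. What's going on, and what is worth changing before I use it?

Your fusion is cleaving inside the cells. The 28 kDa band is intein-CBD, the 22 kDa band is hydrolysed titin, and the boiled cells show that the loss precedes lysis. The likeliest cause is Arg198, since arginine directly before Mxe GyrA promotes premature cleavage. Eight hours at 30 °C adds to it.

I'd change the junction before spending the D2O:

- Replace Arg198 with glycine, or add a glycine after it. A linker should tolerate either. Despite its reputation for poor thiolysis, a glycine junction tends to survive expression and still cleave with 200 mM MESNA at pH 7.4 overnight at room temperature, and its thioester ligates well. This may not hold for every protein, so try alanine or tyrosine alongside it.
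- If the sequence must stay native, move the junction to a nearby Gly, or else Ala, Tyr, Phe or Met, and adjust the ligation partner. Avoid Asp, Glu, Pro, Val and Ile. Lys and Gln can cleave early too.
- If Arg198 must stay last, try four to five hours at 30 °C, or 24 to 36 hours at 18 °C, since deuterated cultures need longer in the cold.

Screen in 50 mL H2O minimal cultures beside the current construct. Compare the 50 and 28 kDa bands in boiled cells, and check that MESNA still cleaves well. Confirm the winner in 25 mL of D2O medium, choosing the harvest time by intact fusion per litre.

If about half is cleaving early, fixing that should bring you near 8 mg per litre. Grow one litre first, and keep the flow-through, as its deuterated fragment makes a useful control.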